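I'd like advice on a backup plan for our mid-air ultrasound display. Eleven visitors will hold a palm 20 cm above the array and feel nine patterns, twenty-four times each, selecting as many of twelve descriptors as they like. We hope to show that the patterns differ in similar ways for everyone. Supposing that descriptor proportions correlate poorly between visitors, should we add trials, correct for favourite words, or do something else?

Between the experience and your spreadsheet lies a translation that each participant makes privately. If those translations are stable but unalike, a common structure comes out looking different in every record. Repetition only measures each version more precisely.

Two of your patterns might be "breezy" and "prickly" to one visitor, yet "soft" and "fizzy" to another. Both find the pair very different, but earn no credit for agreeing, and you might redesign a perfectly good set of patterns. Whether this happens with ultrasound is something your data will have to settle.

Correcting for favourite words won't help, because the contrast still lies in different columns once the baselines are gone. A descriptor-by-descriptor comparison can miss most of the agreement, so your next move is to compare distances. Within each visitor's table of proportions, compute the Euclidean distance between every two patterns. Keep the 36 unique values, without the diagonal, and correlate them across visitors. A mean well above the descriptor correlation, and above what shuffled pattern labels give, would point to vocabulary.

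If it stays low, split each visitor's trials randomly in half, correlate the two sets of distances, and estimate reliability as 2r/(1+r). Add trials if that is poor, and then correlate the distances between visitors again.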